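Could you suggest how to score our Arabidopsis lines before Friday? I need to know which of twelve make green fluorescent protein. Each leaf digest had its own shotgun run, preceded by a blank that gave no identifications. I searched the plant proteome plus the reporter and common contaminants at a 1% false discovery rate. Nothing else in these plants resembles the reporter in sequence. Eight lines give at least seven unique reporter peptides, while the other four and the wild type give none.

Use the ordinary rule of two unique peptides. It can mislead when the target belongs to a family of similar proteins and samples lacking the gene still yield stray peptides, which calls for comparing coverage and abundance together. Your reporter has no relatives in these plants, and your wild type and blanks show no background. Score the eight lines as positive and the other four as not detected, and list the peptide counts beside each call. You need no further analysis for Friday.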